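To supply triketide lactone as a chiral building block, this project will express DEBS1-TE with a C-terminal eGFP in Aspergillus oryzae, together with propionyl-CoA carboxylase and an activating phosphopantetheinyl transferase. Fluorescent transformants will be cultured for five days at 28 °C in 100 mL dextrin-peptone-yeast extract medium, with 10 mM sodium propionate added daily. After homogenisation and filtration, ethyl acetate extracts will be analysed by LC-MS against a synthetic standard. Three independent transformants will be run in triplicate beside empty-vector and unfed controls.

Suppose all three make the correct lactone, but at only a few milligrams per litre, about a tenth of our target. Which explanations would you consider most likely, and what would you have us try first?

DEBS1-TE builds each lactone from one propionyl-CoA and two (2S)-methylmalonyl-CoA molecules, using NADPH and phosphopantetheinylated carrier domains. A. oryzae has little native methylmalonyl-CoA, so supply depends on the introduced, biotin-dependent carboxylase, which competes with the methylcitrate cycle for propionyl-CoA.

Could eGFP be hindering the synthase? It follows the terminal thioesterase, folds independently and interrupts none of the connections between modules. The correct product also shows that every catalytic step works. A modest penalty is possible, but a tenfold loss is unlikely, so I would keep the tag.

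The likeliest explanation is inadequate methylmalonyl-CoA, through weak carboxylase activity and propionate catabolism. Next come low levels of full-length synthase, given its large, GC-rich bacterial gene, and incomplete phosphopantetheinylation. Daily propionate may also inhibit growth.

First, measure propionyl-CoA and methylmalonyl-CoA by LC-MS across a small propionate titration, with and without added biotin, recording biomass and titre. If propionyl-CoA is plentiful but methylmalonyl-CoA is scarce, increase carboxylase expression and biotinylation. If both are scarce, add a propionyl-CoA synthetase. If both are ample, turn to synthase expression and activation.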